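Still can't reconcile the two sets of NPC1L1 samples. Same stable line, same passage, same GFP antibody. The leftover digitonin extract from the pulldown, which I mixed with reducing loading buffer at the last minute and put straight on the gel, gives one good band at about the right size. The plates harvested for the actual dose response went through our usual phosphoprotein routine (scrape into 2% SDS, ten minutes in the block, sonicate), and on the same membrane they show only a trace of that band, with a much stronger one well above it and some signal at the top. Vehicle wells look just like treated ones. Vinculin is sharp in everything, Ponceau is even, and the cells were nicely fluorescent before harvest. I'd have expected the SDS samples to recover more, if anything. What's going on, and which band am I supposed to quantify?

The upper band and signal at the top are probably aggregates, and the digitonin band the monomer. Multipass proteins like NPC1L1 can aggregate when lysed directly in SDS and heated, even at 65 °C, giving discrete bands that pass for glycoforms. Soluble vinculin runs normally.

I wouldn't quantify either band, or their sum, because aggregates enter the gel and transfer unpredictably.

To confirm, split a fresh SDS lysate and a cold digitonin extract, and compare your usual heating with 20 minutes at room temperature, all with 50 mM DTT. An aggregate should grow at the lower band's expense with harsher treatment.

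The heated samples probably won't recover, so repeat the dose response unheated, with protease inhibitors, and quantify the monomer. Use your digitonin extraction and check the pellet for unextracted NPC1L1, or keep SDS if it looks equally clean, sonicating in short bursts to avoid warming. If you need phosphoprotein blots, include phosphatase inhibitors and immediately boil a separate portion in SDS.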